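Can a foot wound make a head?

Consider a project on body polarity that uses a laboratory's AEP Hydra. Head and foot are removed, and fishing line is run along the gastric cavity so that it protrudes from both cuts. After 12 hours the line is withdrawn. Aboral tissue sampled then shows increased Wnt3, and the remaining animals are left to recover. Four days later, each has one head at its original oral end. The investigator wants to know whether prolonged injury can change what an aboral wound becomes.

A quick answer of "no" would mistake two features of this setup for a general property of Hydra.

The first is strain. Basel and 105 form ectopic oral structures after prolonged transverse wounding, while AEP gives essentially none. Wnt genes rise in all three, so the Wnt3 signal establishes only that the tissue responded to injury.

The second is the oral end. Although decapitated, it probably regains its inhibitory ability first and suppresses the opposite wound. Even Basel will give few or no aboral heads unless that end is removed again. Both features need attention.

1. Obtain Basel, or alternatively 105, and run the AEP stock alongside it.
2. Amputate head and foot immediately before threading.
3. Leave the line in lengthwise for 12 hours.
4. Withdraw it, cut off the oral half, and keep the aboral half.
5. Prepare a matched group whose line is withdrawn at once, with the same second cut at 12 hours, to isolate wound duration.
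6. Include headless, footless Basel impaled transversely for 12 hours as the positive control, and impaled intact animals as the negative control.
7. Four days after injury, count ectopic tentacles per animal. A head at the fresh oral cut is normal regeneration, so look for tentacles at both ends.
8. Set sample sizes for the full experiment from these pilot frequencies.

If AEP induces Wnt genes but makes no ectopic heads while the positive control works, suspect its background before your handling. The evidence on strains is narrow and concerns transverse wounds, so AEP's failure after lengthwise threading is an expectation that this pilot will check. Stronger inhibition in its body column is a possible but unproven explanation.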